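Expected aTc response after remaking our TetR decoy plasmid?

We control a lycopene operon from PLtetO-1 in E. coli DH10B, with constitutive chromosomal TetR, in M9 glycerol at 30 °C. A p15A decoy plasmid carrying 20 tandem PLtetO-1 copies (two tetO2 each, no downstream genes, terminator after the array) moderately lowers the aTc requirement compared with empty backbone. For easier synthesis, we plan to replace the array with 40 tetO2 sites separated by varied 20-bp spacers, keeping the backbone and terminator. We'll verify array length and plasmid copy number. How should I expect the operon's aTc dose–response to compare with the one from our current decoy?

Both arrays have forty operators on paper, but your operon responds to the TetR left free, which depends on how well those operators are occupied. Copy number and repeat loss could change that, though you are already checking both. Spacing is unlikely to hurt either. TetR dimers bind individual operators without needing a cooperative neighbour, and 20-bp spacers leave ample room.

The bigger difference is that your present array consists of twenty strong promoters. Having no downstream genes does not stop RNA polymerase from binding and initiating there. The operators overlap the promoter elements, so polymerase competes with TetR whenever a copy becomes vacant. Transcription from upstream copies also runs through downstream operators and can dislodge repressor, because the terminator sits only at the end. Your replacement removes both effects, assuming the spacers do not recreate promoters, so each site should hold TetR more effectively.

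Would that be enough to notice? If TetR greatly outnumbered the sites, both arrays would be nearly full and silent without inducer, and would behave alike there. But forty sites on p15A amount to several hundred per cell, and your existing shift shows that this pool matters. As aTc lowers the active repressor supply, the old array starts firing and surrendering TetR over the same range in which the operon turns on. The new array should keep competing through that range. Tight binding of aTc to TetR could limit the difference, since part of the dose simply goes into titrating the protein.

My forecast is a curve shifted further toward low aTc, with a similar fully induced plateau and some risk of increased uninduced lycopene. I would put the direction as likely, with the magnitude uncertain without knowing TetR abundance. Compare the two decoys side by side using zero aTc and closely spaced low doses, because precursor supply can cap lycopene production and conceal a difference at the upper end.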